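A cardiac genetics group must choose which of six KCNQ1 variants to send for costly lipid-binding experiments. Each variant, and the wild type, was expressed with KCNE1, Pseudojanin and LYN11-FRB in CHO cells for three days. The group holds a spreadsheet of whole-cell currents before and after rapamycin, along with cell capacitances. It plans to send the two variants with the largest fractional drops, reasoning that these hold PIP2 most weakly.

**Question 1. Why might this rule choose the wrong variants?**

It assumes that depletion begins with rapamycin. In fact, Pseudojanin is active from the time it is made, and with its anchor it can all but silence even wild-type KCNQ1/KCNE1. A particularly sensitive variant might enter the recording with little except background current. That trace would barely change, placing the best candidate last. Reports of such suppression are inconsistent between labs, so the group needs to measure it directly.

**Question 2. What must be measured before choosing?**

Every variant needs its own comparison with dead Pseudojanin plus anchor, since a mutation can also reduce current for unrelated reasons. Prepare that group beside active enzyme plus anchor, enzyme without anchor, and channel alone. Include the single-activity enzymes with anchor to distinguish PIP2 from PI4P effects.

Identify 10–25 cells per group by fluorescence and set no minimum current. Record without rapamycin two minutes into whole-cell access, and divide end-of-pulse and peak tail amplitudes by capacitance. At each voltage, find basal inhibition = 1 − (mean test density / mean dead-control density). Use channel-only cells to assess the dead construct and the unanchored enzyme, and compare the active enzyme with and without anchor to gauge the anchor's effect.

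**Question 3. How should the outcome guide the choice?**

If baselines are preserved, rank the rapamycin ratios relative to time-matched dead controls. If they are reduced, count that loss as evidence of sensitivity, remembering that the ratios represent only the remainder. If wild type and variants are all nearly silent, the assay cannot rank them. The group could then use a voltage-sensitive phosphatase, or express less Pseudojanin and repeat the baseline comparison.

Before committing, assay surface and total channel protein, using an export blocker as the positive control, to exclude loss of channels from the membrane. Strong suppression suggests low apparent PIP2 affinity, but does not measure it.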